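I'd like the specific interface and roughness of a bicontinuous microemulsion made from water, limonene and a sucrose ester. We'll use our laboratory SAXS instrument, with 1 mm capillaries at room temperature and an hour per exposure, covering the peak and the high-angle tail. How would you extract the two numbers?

The standard route imposes a single blurred density step, and estimates inherit whatever their model ignores. Scoring rodent satiety as waiting time per gram ignores earlier meals, for example, and so flatters small ones.

Your ignored contribution could be the electron-rich sucrose layer. In neutron work, bulky sugar heads can make roughness t read low and specific interface S/V high, probably through extra film-like scattering. X-ray contrast differs, so treat this as a suspicion to check.

Subtract a measured background, fit I = Kq⁻⁴exp(−q²t²) provisionally, and calculate S/V using the invariant. Look for a flat stretch in q⁴exp(q²t²)I. Compare S/V with 14φ(1−φ)/d, using the oil fraction φ and the peak's period d, since a clear excess suggests inflation. With a plateau, quote both numbers as apparent. Without one, withhold them and report d.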